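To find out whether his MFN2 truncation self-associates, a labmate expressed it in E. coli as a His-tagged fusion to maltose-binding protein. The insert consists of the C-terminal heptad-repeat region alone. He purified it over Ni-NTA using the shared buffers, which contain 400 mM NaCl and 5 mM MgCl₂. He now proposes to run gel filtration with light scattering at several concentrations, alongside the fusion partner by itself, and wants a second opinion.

Purifying in moderate salt with magnesium is customary, but it leaves MFN2 constructs containing the GTPase domain loaded with host nucleotide and mostly paired. Those need magnesium withheld until gel filtration, with 1 M NaCl through the nickel column and 800 mM during dialysis, to yield empty monomers. His insert, however, contains only the heptad repeat. It has no nucleotide pocket, so it can neither retain GDP nor form the dimer that persists after hydrolysis. The shared buffers are suitable, and he should proceed with his concentration series and control.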